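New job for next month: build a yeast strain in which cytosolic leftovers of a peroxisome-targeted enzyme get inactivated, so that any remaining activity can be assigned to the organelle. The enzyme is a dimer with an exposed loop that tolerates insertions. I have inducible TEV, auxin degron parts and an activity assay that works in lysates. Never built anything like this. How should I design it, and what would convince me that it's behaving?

I'd use the auxin degron, because it destroys the cytosolic enzyme, whereas a dimer nicked by TEV may stay folded and active. Put a minimal degron in the loop with short flexible linkers, keep the targeting signal free, and add an epitope tag away from it. Make this the only copy, expressed modestly, with TIR1 in the cytosol. Start with 0.5 mM IAA for one to two hours, or about 1 µM 5-Ph-IAA if you have the F74G TIR1, which leaks less.

Build a version without the targeting signal first. It should retain good activity untreated, then lose at least 95% of both protein and activity with auxin. If it does, test the targeted version, which should keep activity with auxin in normal cells but fall to background in a pex3 deletion. Include a no-TIR1 control and an enzyme-null strain for background.

Finally, show that surviving enzyme pellets with peroxisomes and resists proteinase K unless you add Triton. Use detergent in activity assays too, so the membrane doesn't limit substrate access. Degradation competes with import, so let peroxisomes load before adding auxin.

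If the degron fails, put a TEV site in the loop and check that cutting really kills activity. TEV can reach the imported enzyme after lysis, so test for that by mixing TEV-expressing and enzyme-expressing cells before breaking them. It may also ride into peroxisomes on the enzyme, since they import folded complexes, and inactivate the pool you want to keep. Mixing won't reveal that, so look for cut enzyme in the proteinase K protected fraction.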